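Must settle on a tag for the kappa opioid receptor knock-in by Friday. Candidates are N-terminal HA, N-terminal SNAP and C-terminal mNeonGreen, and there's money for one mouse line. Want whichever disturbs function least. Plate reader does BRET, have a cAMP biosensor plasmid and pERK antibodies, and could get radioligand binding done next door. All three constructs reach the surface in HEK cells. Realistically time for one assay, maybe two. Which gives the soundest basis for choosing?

I'd use the cAMP biosensor, running full agonist curves against untagged receptor at low, matched expression. It tests the receptor's main Gi pathway with reagents you already have. Low expression matters because spare receptors can make an impaired construct look normal.

1. Titrate receptor DNA down until the untagged receptor's maximum response starts to fall, and work there. Include an empty vector control.
2. Stimulate with about 1 to 10 µM forskolin and test dynorphin A from 1 pM to 1 µM, using low-binding plastic and 0.1% BSA. Run U69,593 alongside, since an N-terminal tag could affect the peptide while sparing a small molecule.
3. Compare potency and maximum inhibition over three independent transfections. I'd treat potency differences under about threefold as a tie.

Make saturation binding next door your second assay, using the same transfections. It supplies affinity and receptor number for all four constructs, helping separate poor expression from poor coupling. Arrestin BRET would be better if desensitization is central to the project, but needs additional constructs, and mNeonGreen can interfere with the readout.

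If they tie, choose HA, which is smallest and leaves the C-terminal tail free for regulatory interactions. Choose SNAP only if you need live surface labeling, or mNeonGreen if imaging without staining is essential. When you validate the mice, pair an agonist dose near the lowest that works in wild-type littermates with a higher one, since a high dose alone can hide reduced sensitivity.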